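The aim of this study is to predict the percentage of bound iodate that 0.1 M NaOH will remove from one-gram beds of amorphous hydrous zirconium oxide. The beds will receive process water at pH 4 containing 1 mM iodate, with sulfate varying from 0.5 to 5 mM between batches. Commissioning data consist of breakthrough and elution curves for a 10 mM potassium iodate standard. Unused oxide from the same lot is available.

**Basis of prediction.** Estimates will come from fresh beds loaded with pH 4 process water at both sulfate extremes. Commissioning data will be excluded because the unstrippable portion is neither a constant share nor a constant quantity per gram. Concentrated iodate alone produces it, whereas weaker iodate with sulfate leaves very little. We anticipate severalfold lower capacity and nearly full recovery.

**Calculation.** Loading will end once effluent concentration C has settled at feed concentration C₀, after any overshoot. Bound iodate will be B = Σ(C₀ − C)ΔV over fraction volumes ΔV, with negative contributions included. Following a short rinse, 0.1 M NaOH will be applied until release is negligible. Percentage recovery will be 100 × released/B. Solid-phase iodine measurements will verify shortfalls.

**Cycling.** Beds will be rinsed and treated with 0.1 M HCl to matching inlet and outlet pH between four cycles. The initial cycle, which may recover less, will be reported apart.

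**Interpretation.** Sulfate competition for irreversible sites is plausible but unproven. Attributing improvement to sulfate would require sulfate-free controls at the same iodate concentration.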